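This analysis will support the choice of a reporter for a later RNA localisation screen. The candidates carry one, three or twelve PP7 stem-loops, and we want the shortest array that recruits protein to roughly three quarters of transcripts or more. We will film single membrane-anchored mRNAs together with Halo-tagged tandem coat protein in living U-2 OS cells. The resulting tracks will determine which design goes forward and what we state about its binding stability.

Selection will rest on whether each mRNA recruits at least once. Requiring persistent colocalisation could eliminate useful designs, because a molecule stays on one loop for only about 3.6 s despite high affinity.

Following labelling with 100 nM ligand, we will acquire protein (500 ms) and RNA (300 ms) every 2 s for 5 min. Recruitment will equal the number of mRNAs with any colocalisation of at least 8 s, divided by the number tracked. A loop-free transcript must score near zero. We expect roughly 50%, 80% and 95% for increasing array size, and will not present these as time occupied.

Stability statements will come from separate one-loop movies with sparse label and 100 ms exposures, piloted so that visits cover several frames. On-times will be analysed without the 8 s filter. We will call them approximate residence times if the RNA persists, an eightfold power change leaves them steady, and a roughly tenfold weaker loop shortens them. If they fall with power, we will reduce illumination and state a lower bound.

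The three-loop design will go forward if its measured recruitment meets our target.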